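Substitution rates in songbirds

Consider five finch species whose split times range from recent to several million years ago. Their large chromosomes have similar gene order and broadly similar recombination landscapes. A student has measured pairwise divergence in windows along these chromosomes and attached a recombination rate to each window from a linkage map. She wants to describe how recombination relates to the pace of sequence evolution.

A statistic pooled over a chromosome blends regions that may behave in opposite ways. Highly recombining ends can substitute faster, partly through GC-biased gene conversion. In the interior, recombination may instead slow substitution by helping selection remove harmful mutations. Excluding the ends can therefore turn a positive relationship negative.

The student should first plot divergence against position and see whether the ends curl upward as splits deepen. If the fast regions lie elsewhere, trimming the ends is inappropriate. Otherwise, she computes the covariance of divergence d with recombination r for each pair, over both the full length and the middle half, and graphs it against split time T. With k as substitution rate,

Cov(d, r) ≈ Cov(ancestral diversity, r) + 2T·Cov(k, r).

A negative, descending interior series thus points to slower substitution at higher recombination, even when the full-length series climbs. Both belong in her report, although neither distinguishes selection from mutation rate variation. The reversal is not found consistently, so she must test each finch chromosome with several cutoffs.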